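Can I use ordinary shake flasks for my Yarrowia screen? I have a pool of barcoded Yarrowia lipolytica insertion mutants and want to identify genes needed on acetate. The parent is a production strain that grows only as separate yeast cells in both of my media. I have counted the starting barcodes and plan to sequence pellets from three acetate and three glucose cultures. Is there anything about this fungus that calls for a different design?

Keep the flasks and sequence the pellets. Liquid screens become unreliable when a fungus grows as mycelium, where replicate correlations can sink to around 0.1, perhaps because chance advantages persist in hyphae that never separate and remix. For sporulating molds, the default is to collect new conidia from test agar and matched control agar.

Although Yarrowia can form hyphae, your strain stays as separate cells in both media, so that concern does not apply. Score log2(final barcode frequency / starting frequency), average by gene, check your replicates, and compare acetate against glucose.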